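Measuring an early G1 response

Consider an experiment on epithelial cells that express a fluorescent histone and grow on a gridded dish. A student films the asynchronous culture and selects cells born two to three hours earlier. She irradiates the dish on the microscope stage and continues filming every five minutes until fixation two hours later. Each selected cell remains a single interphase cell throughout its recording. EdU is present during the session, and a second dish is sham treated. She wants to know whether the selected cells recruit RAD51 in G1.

The usual approach is to identify G1 nuclei, count their foci and subtract the sham background. Its weakness in a growing culture is that staining reveals only the phase at fixation. A cell irradiated in G2 or mitosis may divide and leave two damaged daughters that look like any other G1 cells, even with a short EdU label. When cell histories are unknown, a parallel culture with mitosis blocked is needed to separate the two sources.

Here the histories are known. Every selected cell was born before exposure and was watched until fixation without dividing. None can have inherited radiation damage from its mother, so the ordinary analysis is valid and a mitotic block is unnecessary.

The student first develops the EdU signal and stains for RAD51 and DNA. She uses the grid and the final movie frame to relocate each selected cell. She retains the 2N, EdU-negative nuclei, thereby removing any that entered S phase, and applies identical age and staining criteria to the sham dish.

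Next she images both dishes at the same settings and scores them blind, aiming for about 200 eligible nuclei per condition in each of three experiments. She records the proportion that exceeds a preset focus threshold. If spots are too crowded to count, she also calculates their total area multiplied by their mean intensity in each nucleus. For either measure, the induced response is the irradiated value minus the sham value from the same experiment.

Finally, she inspects neighboring irradiated S/G2 cells, whose RAD51 foci confirm that the stain worked. A reproducible increase in the selected cells supports recruitment within G1, although it does not establish that recombination was completed. If there is no increase, she reports that recruitment was undetectable in early G1 at that dose and recovery time.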